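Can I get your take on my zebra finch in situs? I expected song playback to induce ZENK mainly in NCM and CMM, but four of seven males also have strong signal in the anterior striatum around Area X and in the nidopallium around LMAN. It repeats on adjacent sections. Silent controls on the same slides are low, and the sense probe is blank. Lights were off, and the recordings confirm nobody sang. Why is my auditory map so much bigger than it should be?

My best bet is that those four males were moving. Hopping and wing movements induce ZENK in the tissue immediately surrounding the song nuclei, including the anterior striatum around Area X and the nidopallium around LMAN. Playback can set a bird hopping even in the dark, while silent controls sit still, so movement areas end up looking auditory. Your adjacent sections and controls make a staining artifact unlikely.

I'd work through it in this order:

1. Go back to the recordings and score hops, wing flutters and cage noise in both groups, blind to the staining, over the session and ideally the preceding hour. If the four are your most active birds, you probably have your answer. Score calls too, since they can accompany an aroused response.

2. Look at the song nuclei themselves. Quiet Area X and LMAN within labeled surrounds fit movement. Strong signal inside them, along with HVC and RA, would make me recheck for soft song masked by the playback.

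3. Check other movement-associated regions. Label lateral to HVC and RA and in the cerebellum, especially lobule VI, supports movement. A diffuse increase throughout the forebrain points more toward general arousal or disturbance, so see whether those birds shared a test day, shorter acclimation or extra handling.

For the next run, acclimate the birds overnight in the chamber, start playback remotely at a moderate level, around 70 dB SPL, and record infrared video. Collect at 30 minutes from onset, keeping capture quick and consistent. Set a stillness cutoff beforehand from resting controls and apply it to both groups. You may lose half or more of the playback birds, so budget at least double, and pilot first because that fraction is uncertain. Using movement as a covariate works only if the groups overlap in activity. If the cause is still unclear, add a few birds that move about without playback, which should give you the anterior pattern.

Your current NCM and CMM data should still be usable. Quantify them within anatomical boundaries in all seven males, and check whether the four differ from the other three, since the sound of hopping can also activate auditory areas. Base the auditory map on awake, still listeners versus still controls. Report the movers separately, noting that excluding them may favor less responsive birds.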